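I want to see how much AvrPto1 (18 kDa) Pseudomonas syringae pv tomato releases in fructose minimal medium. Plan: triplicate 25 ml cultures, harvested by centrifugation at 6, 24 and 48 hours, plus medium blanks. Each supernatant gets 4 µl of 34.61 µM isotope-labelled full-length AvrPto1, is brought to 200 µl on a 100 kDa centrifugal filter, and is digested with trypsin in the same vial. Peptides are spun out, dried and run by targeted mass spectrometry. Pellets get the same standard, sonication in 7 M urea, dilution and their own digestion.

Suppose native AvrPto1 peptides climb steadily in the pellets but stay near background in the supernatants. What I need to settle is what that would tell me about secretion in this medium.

Let's follow the protein through the supernatant workflow. We add about 138 pmol of standard to 25 ml, then push more than 99% of that liquid through a 100 kDa membrane. We want the filter to hold the protein for digestion, but AvrPto1 is only 18 kDa. Even as a dimer it would be well below the cutoff. Unless it aggregates or sticks to something large, it leaves with the filtrate before we add trypsin.

How big is that loss? If it passes freely, we keep 200 µl out of 25 ml, or roughly 0.8%, with no gain in concentration. Adsorption or a fouled membrane might retain more, but we can't rely on either. The pellets undergo no such concentration step, so their signal can climb normally while the supernatants look empty.

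Doesn't the labelled standard correct for this? It corrects proportional losses as long as we can still measure both forms. But it passes through too, leaving roughly 1 pmol. We might still detect that, while a smaller amount of native protein disappears into the background. We would then have only a loose upper limit on release. The medium blanks would not expose the problem through their native signal, since they should be empty anyway. The telling sign would be heavy peptides that are far weaker than in a direct digest of the same amount of standard.

So we could conclude that AvrPto1 accumulates in the cell fraction, but not that it fails to be secreted in this medium. The filter would probably give this pattern even with substantial secretion. We should switch to a 3 kDa membrane, or precipitate the spiked supernatant, and verify recovery of the standard. If we have saved the first flow-through, we can concentrate and digest that now. Should AvrPto1 appear, a type III secretion mutant and a cytoplasmic marker would distinguish export from lysis.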